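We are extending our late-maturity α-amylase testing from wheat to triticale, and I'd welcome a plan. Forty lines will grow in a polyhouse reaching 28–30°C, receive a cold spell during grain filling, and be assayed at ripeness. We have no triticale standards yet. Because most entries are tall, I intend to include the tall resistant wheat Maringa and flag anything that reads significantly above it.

A cultivar that reads low without a cold spell will not necessarily read low after one. Tall wheats protected by 7B (LMA-1) alleles, Maringa among them, can produce the enzyme when chilled in summer, so high triticales could escape your flag. In wheat, prior warmth can enlarge the response and alter the order of lines, even though warmth without chilling suppresses it in semi-dwarfs.

Findings vary between laboratories and may not transfer to triticale, so begin with a pilot.

1. Raise replicated treated and untreated Hartog, Janz, Maringa, susceptible wheats of both statures and some triticales. Check that your assay works on triticale grain.
2. Require Hartog and Janz to show little change, with treated susceptibles distinctly higher. Apply this test to all later runs, repeating any that fail.
3. Flag entries exceeding the treated Hartog and Janz mean by three standard deviations on the log scale. Maringa only indicates how hard you induced.
4. Treat those flags as provisional until you have validated the limit with triticales that reliably stay low after chilling.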